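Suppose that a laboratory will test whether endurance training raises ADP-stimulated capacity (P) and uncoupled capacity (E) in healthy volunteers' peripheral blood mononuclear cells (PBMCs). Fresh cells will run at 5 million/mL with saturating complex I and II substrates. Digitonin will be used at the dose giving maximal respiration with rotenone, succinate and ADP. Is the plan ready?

The dose is selected on one measurement but must serve two. Whenever a preparation is tuned to a single response, harm to other responses goes unseen, because it never enters the selection.

Here the unseen response is E. In PBMCs the titration is biphasic, and its peak dose pushes E below P in the full protocol, for unknown reasons. True electron transfer capacity cannot be less than the respiration it just supported, so E would be understated and a training gain could be obscured.

The plan therefore needs a pilot. Test 2, 3, 4, 5 and 6 µg digitonin per million cells in separate chambers, allowing about 15 minutes before measuring P and then titrating FCCP for E. Too little digitonin underestimates P, while too much lowers first E and then both. Adopt the dose where E/P is nearest 1 and both rates remain high.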